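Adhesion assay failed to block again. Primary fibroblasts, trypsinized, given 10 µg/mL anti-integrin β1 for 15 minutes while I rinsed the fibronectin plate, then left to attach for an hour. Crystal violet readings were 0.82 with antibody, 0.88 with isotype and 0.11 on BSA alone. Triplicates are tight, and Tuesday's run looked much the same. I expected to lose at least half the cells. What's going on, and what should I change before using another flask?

My best bet is that the antibody isn't a function-blocking clone, or that the assay is too forgiving to reveal a block. Your low BSA reading shows that attachment depends on the coating.

1. Check the clone and species first. AIIB2, P5D2 and mAb13 block human β1, whereas TS2/16 activates it. For mouse cells, use Ha2/5.
2. An hour on plentiful fibronectin lets partly blocked cells catch up. Coat at 1, 3 and 10 µg/mL, block with heat-denatured BSA, and wash after 20 minutes.
3. Fibroblasts also attach through αvβ3. Add an αv blocker, such as 1 µM cilengitide, alone and with the antibody.
4. The preincubation may be marginal. Neutralize the trypsin, wash into serum-free medium containing calcium and magnesium, and give 20 µg/mL antibody for 30 minutes.

One flask should cover this at 10,000 to 20,000 cells per well. Run isotype, anti-β1, αv blocker and both across the three coatings, with 10 mM EDTA as your floor.

Include collagen I wells with and without antibody, since attachment there depends on β1. If collagen adhesion falls, the antibody works, and the fibronectin conditions or αv explain your result. If it doesn't, check binding on leftover cells by flow and replace the antibody.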